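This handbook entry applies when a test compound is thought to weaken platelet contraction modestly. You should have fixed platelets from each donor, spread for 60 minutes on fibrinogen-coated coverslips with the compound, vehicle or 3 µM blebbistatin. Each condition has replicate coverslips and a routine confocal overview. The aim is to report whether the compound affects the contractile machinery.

1. Measure packing inside adhesions and bundles at super-resolution. Mild myosin inhibition loosens it while leaving adhesion length and cell shape almost untouched.
2. Stain and image each donor's set together, with matching settings and blinking correction, because brightness and counts depend on both labelling and acquisition.
3. Acquire phalloidin STED images with 20 nm pixels. Integrate perpendicular bundle profiles, subtract background and divide by full width at half maximum. Looser bundles score lower.
4. Segment co-stained myosin IIA at one threshold and record median cluster intensity per cell, since inhibition dims the clusters.
5. Acquire vinculin STORM data on separate coverslips. Apply DBSCAN within adhesions, initially with a 17 nm radius and 15 points. Report cluster area and localisations per cluster area, because inhibited clusters expand and thin out.
6. Keep length, alignment and spread area as controls, which should hardly move.
7. Compare paired donor summaries from 20 to 50 blindly chosen cells per condition, since donors are the replicates.
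8. Check the blebbistatin benchmark and verify force on microposts, because this readout is indirect and lightly tested.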